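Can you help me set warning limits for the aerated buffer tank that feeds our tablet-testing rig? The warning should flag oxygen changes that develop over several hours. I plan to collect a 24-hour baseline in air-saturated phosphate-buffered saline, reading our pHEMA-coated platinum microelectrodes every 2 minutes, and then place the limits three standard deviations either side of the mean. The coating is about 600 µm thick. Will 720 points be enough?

Change the schedule before calculating any limits. Pulsed every 2 minutes in air-saturated buffer, these electrodes gain roughly two thirds in signal over a day. That false oxygen rise would inflate both your mean and your standard deviation, giving limits that miss real changes.

Hourly pulses cut the drift about twentyfold and suit changes lasting several hours. After at least a day's soak in buffer, apply −0.5 V against Ag/AgCl for 20 seconds each hour, averaging the last 5 seconds. Calculate your limits from that baseline, and keep the tank monitor on the same hourly schedule.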